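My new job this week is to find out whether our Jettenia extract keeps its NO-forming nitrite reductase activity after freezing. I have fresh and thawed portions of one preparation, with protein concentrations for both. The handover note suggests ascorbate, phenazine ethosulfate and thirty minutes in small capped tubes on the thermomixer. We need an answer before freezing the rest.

The mixing is the first thing I'll drop. It sounds useful for expelling inhibitory NO, but shaking seems to cost activity in Kuenenia extract, and depressed rates would make freezing damage harder to judge. That finding is neither well established nor explained, so I'll first try fresh Jettenia extract in still and shaken replicates, each with its own enzyme-free blanks. Only a clear gain would bring the mixer back.

Headspace is a separate decision, and I want plenty. Sealing 0.3 mL in an anoxic 20 mL vial gives a film that NO should diffuse out of unaided.

Both portions will go in at 20 µg protein per mL, with 200 mM phosphate (pH 6.2), 1 mM ascorbate, 0.2 mM mediator and finally 0.5 mM nitrite. Thirty minutes might consume only about 5% of that, so I'll leave the vials undisturbed at 30 °C in darkness and take points across four hours. Then I'll subtract blank rates from the linear consumption rates, divide µM/s by mg/mL, and compare fresh with thawed in nkat/mg.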